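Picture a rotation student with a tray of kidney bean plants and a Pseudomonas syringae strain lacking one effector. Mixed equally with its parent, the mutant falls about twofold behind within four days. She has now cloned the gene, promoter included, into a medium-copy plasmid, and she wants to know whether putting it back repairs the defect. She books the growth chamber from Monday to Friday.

She should book a fortnight. A plasmid can show no rescue during rapid growth, little as the population levels off, and apparently full rescue late in the plateau. Friday's harvest could condemn a working construct. So she competes mutant and complemented mutant separately against the parent, samples on days 4, 7 and 14, and names the last as her endpoint beforehand. Rescue means that the complemented strain's output ratio, divided by its input ratio, significantly exceeds that of the still-defective mutant. This schedule rests on very few genes, which is why she follows the whole course.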